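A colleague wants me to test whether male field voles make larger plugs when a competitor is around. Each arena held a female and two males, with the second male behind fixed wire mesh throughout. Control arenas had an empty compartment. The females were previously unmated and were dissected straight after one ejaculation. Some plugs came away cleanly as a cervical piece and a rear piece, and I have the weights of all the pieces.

The second male stayed behind mesh, so each female received just one ejaculate. That settles whose material I am weighing.

Two pieces would worry me if both males had mated. A clean break then need not follow the boundary between their contributions, and in bank voles the piece at the cervix can include some of each. Individual masses would have to be left missing and plug size measured in single matings. But these already are single matings, and the females had no earlier partner who could have left anything behind. However the plug broke, it all came from the male who had access to her.

I will therefore add the cervical and rear weights and assign the sum to that male, just as I would the weight of an intact plug. Splitting is no reason to exclude a case, and I have no need for isotope labelling, extra matings or a seminal vesicle proxy. I can go straight on to compare total plug mass between males with a neighbour and males beside an empty compartment.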